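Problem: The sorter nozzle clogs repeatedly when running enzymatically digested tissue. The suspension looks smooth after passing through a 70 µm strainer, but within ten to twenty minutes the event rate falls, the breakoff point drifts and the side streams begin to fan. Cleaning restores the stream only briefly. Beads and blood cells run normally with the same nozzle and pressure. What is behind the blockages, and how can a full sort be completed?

The likeliest cause is DNA released by dying cells, which keeps forming sticky clumps after filtration. Normal runs with beads and blood point away from the instrument.

Include DNase I at about 100 µg/ml in the digest, wash, and keep 25 to 50 µg/ml in a sort buffer of HBSS with 1% BSA and 2 to 5 mM magnesium chloride. Leave out EDTA, which inhibits the enzyme. If viability is below about 70%, shorten the digest or remove dead cells first.

The other candidates are cell adhesion, which responds to 2 mM EDTA, and matrix fragments or fat, which need a density gradient. To distinguish them, leave filtered aliquots for twenty minutes in plain, DNase and EDTA buffers at room temperature, then examine them under a microscope. Clumps prevented by DNase implicate DNA, while fibres visible from the start indicate matrix. If both additives help, treat with DNase first, then wash into EDTA.

For the sort, sonicate the nozzle and flush the sample line. Dilute to about 5 million cells per ml, keep the stock on ice, and pass small portions through a 35 to 40 µm mesh immediately before loading. Use gentle agitation and at least a 100 µm nozzle at about 20 psi. If blockages persist, move to a 130 µm nozzle and recheck the drop delay.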